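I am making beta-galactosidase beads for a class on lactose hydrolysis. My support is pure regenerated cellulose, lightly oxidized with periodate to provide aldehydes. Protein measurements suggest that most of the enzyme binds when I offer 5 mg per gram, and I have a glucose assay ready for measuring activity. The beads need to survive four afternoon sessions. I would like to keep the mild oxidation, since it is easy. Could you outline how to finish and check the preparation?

Keep the mild oxidation. A low aldehyde content becomes a liability when the underlying material is hydrophobic, as lignin is, because enzyme can stick to the bare surface and probably loses activity there. Your support is pure regenerated cellulose, so the space between attachment points is hydrophilic. You have no reason to crowd it with aldehydes or coat it, and having fewer linkages limits the risk of distorting the enzyme.

1. Rinse the oxidized beads thoroughly, since leftover periodate can damage protein. Equilibrate them in a buffer that your enzyme tolerates and that contains no primary amines.

2. Measure the free enzyme's initial rate of glucose release at the lactose concentration, pH and temperature planned for class. Express this per milligram of protein.

3. Couple at your existing 5 mg per gram, using the same contact time as before. Set aside a tube of enzyme without beads to check its stability during that period.

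4. Collect the liquid and assay it. Subtract its activity from the activity you offered, then divide by the activity offered. This is your immobilization yield.

5. Reduce the attachments with fresh sodium borohydride, trying a small portion first to confirm that the enzyme tolerates it. Rinse well, and measure unbound protein in the coupling liquid and rinses to work out how much remains attached.

6. Stir a weighed sample with lactose and measure glucose release. Activity per gram tells you how much to give each student. Bound specific activity divided by free specific activity tells you the fraction recovered.

7. Rehearse four sessions, rinsing and refrigerating the beads between them. During one reaction, remove the beads and check that glucose production stops. Continued production would indicate that enzyme has leaked.

If the fourth run still gives an easily measured signal, make the whole class supply this way. Consider stronger oxidation only if leakage or poor stability requires more attachment points.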